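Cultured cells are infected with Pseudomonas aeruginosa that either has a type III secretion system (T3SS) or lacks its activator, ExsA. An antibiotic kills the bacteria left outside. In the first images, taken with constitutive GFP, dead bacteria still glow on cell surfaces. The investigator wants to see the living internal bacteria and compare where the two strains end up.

The natural first move is to induce GFP with arabinose in both strains after the antibiotic, since only survivors can respond. That assumes any effect of labeling cancels:

Observed gap = true gap − spread lost by wild type + spread lost by mutant.

Wild-type cytoplasmic spread depends on secretion, which arabinose can reduce in bacteria carrying the inducible plasmid. The mutant is already confined to vacuoles and has essentially no spread to lose. The last term vanishes, and the observed gap shrinks.

It follows that induction should be removed from the strain that secretes. Label wild type with a T3SS-promoter GFP reporter. The mutant cannot turn that promoter on, so it keeps inducible GFP and receives 1% L-arabinose 30 to 45 minutes after the antibiotic. Compare the fractions of living invaded cells showing spread.

Wild-type bacteria with the T3SS off are now invisible, so vacuolar bacteria are undercounted and conclusions apply to expressers. The induction effect rests on one strain background and construct. Gauge it in yours by imaging wild type with each label.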